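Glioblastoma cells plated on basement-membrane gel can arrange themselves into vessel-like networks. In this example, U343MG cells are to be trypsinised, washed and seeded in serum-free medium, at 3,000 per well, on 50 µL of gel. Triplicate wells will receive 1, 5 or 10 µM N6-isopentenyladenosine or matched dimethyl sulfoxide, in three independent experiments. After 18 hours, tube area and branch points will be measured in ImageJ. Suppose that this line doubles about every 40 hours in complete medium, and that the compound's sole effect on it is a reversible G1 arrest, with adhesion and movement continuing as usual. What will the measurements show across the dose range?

I'll follow the cells, since they are what the network is made from. After trypsinisation and washing, the same 3,000 go into each well, spread across the cell cycle. They settle, attach, extend processes, and pull on the gel and each other to form cords. Cells could be lost by failing to attach or by dying, but a compound that only causes reversible G1 arrest changes neither. Their movement is also unaffected, so they should assemble at the same rate.

Could the controls gain enough extra cells to build a bigger network? With a 40-hour doubling time, 18 hours gives at most about 37 percent more cells, and that assumes complete medium and no pause after replating. Without serum, I expect considerably less. Treated cells already in S or G2 will also still divide. The arrest only removes divisions by cells that would have left G1 and completed S, G2 and mitosis within the assay, a journey that takes roughly 12 hours or more. That leaves a likely difference in cell number of a few percent, whereas I would want something like 20 percent or more to produce a clear network change.

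Finally, the cells become pixels. ImageJ counts cords and junctions, while isolated cells and compact clumps may be left out or misclassified. Could arrest change the measured area through cell size? G1-arrested cells can keep growing, but over 18 serum-free hours any difference should be small, and it would hardly change which cells connect. With the solvent matched, I see no reason for cells to be left out of the network more often at one dose.

I therefore expect an essentially flat dose response. Networks at 1, 5 and 10 µM should resemble the dimethyl sulfoxide controls, with tube area and branch points near 100 percent of control, within ordinary well-to-well variation. These networks form mainly by rearranging existing cells, so a clear dose-dependent loss would imply an action beyond G1 arrest.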